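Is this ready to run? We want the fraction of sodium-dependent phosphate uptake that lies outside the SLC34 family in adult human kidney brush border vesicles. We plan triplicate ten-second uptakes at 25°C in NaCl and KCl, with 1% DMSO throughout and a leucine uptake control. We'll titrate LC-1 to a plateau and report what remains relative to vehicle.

Best answer: Whenever a signal is divided up with one compound, ask what else that compound hits, because related proteins get counted along with the advertised one. That will happen in your tubes. LC-1 is known as a NaPi-IIa inhibitor, yet it blocks NaPi-IIb and NaPi-IIc as well. Anyone calling the lost uptake "NaPi-IIa" would be about 20–40 percentage points too high in human vesicles, and would need a selective drug such as BAY-767.

For this to hurt you, though, the extra targets would have to belong to the fraction you're measuring. Both are SLC34 members, and you want that whole family removed. How the loss divides among them cannot change the remainder.

Go ahead as written. For each donor, subtract KCl from NaCl uptake to get V with vehicle and P at the LC-1 plateau, and report 100 × P/V. Expect roughly 20–30%.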